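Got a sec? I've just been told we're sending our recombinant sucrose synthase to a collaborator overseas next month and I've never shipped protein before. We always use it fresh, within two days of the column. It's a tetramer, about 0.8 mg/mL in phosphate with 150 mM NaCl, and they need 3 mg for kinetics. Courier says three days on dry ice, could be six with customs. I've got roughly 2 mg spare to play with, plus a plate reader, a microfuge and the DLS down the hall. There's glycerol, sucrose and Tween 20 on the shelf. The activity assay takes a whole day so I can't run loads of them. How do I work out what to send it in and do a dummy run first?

My first choice would be 25 mM HEPES at your usual pH, 150 mM NaCl and 10% glycerol. Sodium phosphate can acidify on freezing, and sucrose is a substrate that would confuse their kinetics.

1. Exchange about 1 mg into HEPES. Compare glycerol alone, glycerol plus 0.01% Tween 20, and your current buffer plus glycerol, in duplicate 100 µL aliquots.
2. Snap-freeze and leave on dry ice for six days, with tubes sealed in gas-tight foil bags, since CO2 can acidify samples.
3. Air the tubes briefly while frozen, thaw quickly, run DLS against matching buffer, then spin and measure soluble protein. Rank by the fraction still soluble compared with before freezing, since a steady DLS signal may only mean that aggregates have stopped growing.
4. Assay the best two alongside fresh enzyme in one run, aiming for 80 to 90% activity.

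Ship about 4 mg in aliquots early in the week, with eight days' dry ice, spare buffer and thawing instructions. If freezing fails, trial 50% glycerol on cold packs.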